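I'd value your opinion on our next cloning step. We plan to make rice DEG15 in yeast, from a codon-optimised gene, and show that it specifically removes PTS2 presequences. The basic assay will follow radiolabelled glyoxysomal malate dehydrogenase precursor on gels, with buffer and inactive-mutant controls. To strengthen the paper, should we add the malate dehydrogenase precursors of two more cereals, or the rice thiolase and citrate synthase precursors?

Codon bias is the familiar worry with a rice gene in yeast, and your synthetic gene deals with it. Your choice really turns on whether the additional tests could fail when the first succeeds. Close relatives of a permissive substrate are likely to share its permissiveness, so their agreement may amount to one weak observation made three times.

Glyoxysomal malate dehydrogenase is permissive in exactly this sense. Its presequence comes off correctly with an unrelated cysteine endopeptidase, and also with DEG15 that shows only general proteolysis. I would suspect the cereal versions of being similar. You might then claim conserved, specific processing for an indiscriminate enzyme. The mutant wouldn't warn you, since it establishes only which protein does the cutting.

Clone thiolase and citrate synthase. No amount of malate dehydrogenase cleavage in vitro demonstrates native PTS2 processing. Soluble DEG15 from E. coli can cut it yet leave both of those precursors untouched, with calcium and calmodulin present. Yeast may do better, but that is what you need to find out. Mix fresh enzyme and substrate, 10 µL each, at 30°C for three hours and overnight, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Treat these as unvalidated starting conditions. Weaker processing with chelators would help your case, but make the claim only if both new substrates yield discrete mature-sized products absent from your controls.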